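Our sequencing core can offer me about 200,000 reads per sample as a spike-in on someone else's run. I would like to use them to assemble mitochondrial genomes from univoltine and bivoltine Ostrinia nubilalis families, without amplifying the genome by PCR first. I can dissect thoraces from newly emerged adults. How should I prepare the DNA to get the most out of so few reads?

Separate the homogenate by successive spins, and take care over which pellet you keep. Total DNA would give you fewer than 2,000 mitochondrial reads per sample. Stopping at a 6,000 × g pellet would also disappoint you, since that fraction is heavy with nuclear DNA in these moths. The material still suspended above it yields a pellet whose mitochondrial-to-nuclear ratio is hundreds of times better.

For each family, disrupt three thoraces in 1 mL of ice-cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl at pH 7.8. Centrifuge at 1,000 × g, then 6,000 × g, then 13,000 × g, carrying only the supernatant into each new spin. Each takes 10 minutes at 4 °C. The middle spin costs some mitochondrial DNA and hasn't been shown to beat going directly to top speed, but the procedure as written works in your species.

Plan on around 50,000 mitochondrial reads per sample, and give the core the DNA from the 13,000 × g pellets.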